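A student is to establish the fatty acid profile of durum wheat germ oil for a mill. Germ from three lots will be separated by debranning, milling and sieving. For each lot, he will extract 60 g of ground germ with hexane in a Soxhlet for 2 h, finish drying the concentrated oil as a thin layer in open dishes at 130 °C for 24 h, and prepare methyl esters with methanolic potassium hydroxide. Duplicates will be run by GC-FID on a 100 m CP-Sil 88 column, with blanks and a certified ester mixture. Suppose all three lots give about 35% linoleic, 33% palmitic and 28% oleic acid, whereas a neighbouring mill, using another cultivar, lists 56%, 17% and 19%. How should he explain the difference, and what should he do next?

Follow a linoleate chain through his procedure. It first spends two hours in hexane near 69 °C, largely under solvent vapour and accompanied by the germ's tocopherols. Neither damage nor selective extraction there is likely to move the profile by more than a point or two.

It then lies in a thin film, open to air, at 130 °C for a whole day. The tocopherols are consumed, hydrogen is abstracted from between its two double bonds, and it becomes peroxides, volatile fragments and polymers. These no longer elute as methyl linoleate. Oleate oxidises much more slowly and palmitate largely survives, so their shares rise when the remaining peaks are normalised to 100%. The blanks and certified esters cannot reveal this loss, and the lots agree because all were heated alike.

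Taking palmitate as stable and the neighbour's profile as a rough starting point, the linoleic to palmitic ratio has fallen from 3.3 to 1.1, a loss of about two thirds. The oleic ratio has fallen from 1.12 to 0.85, about a quarter. That fits oxidation well, whereas cultivars usually differ by several points and would hardly double palmitate.

He should attribute the difference mainly to oxidation during drying and withhold these figures. He should extract fresh germ, remove the hexane under vacuum at about 40 °C, finish under nitrogen and methylate promptly. Oven-treating a portion of that extract, with an internal standard added to both portions before methylation, would confirm the cause. I would expect the gently dried oil to contain roughly 55% linoleic and 17% palmitic acid.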